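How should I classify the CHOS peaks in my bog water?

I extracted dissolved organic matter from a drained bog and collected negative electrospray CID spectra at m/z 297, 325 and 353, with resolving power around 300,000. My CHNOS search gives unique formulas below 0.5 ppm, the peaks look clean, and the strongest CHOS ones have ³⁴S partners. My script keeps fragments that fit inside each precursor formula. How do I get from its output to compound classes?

Best answer: Go back to the unfiltered lists, because your script deletes everything that could challenge a formula. At your resolution, compositions about 1 mDa apart can form one tidy peak. CHOS assignments in particular may cover ions containing phosphorus, chlorine or fluorine, and ³⁴S only supports the presence of some sulfur.

Recalibrate using CO₂ and H₂O losses and keep the peaks without formulas. Within each window, compute Δm = precursor m/z − product m/z from measured masses for all singly charged pairs. Look these up among negative-ion reference losses, ideally thousands, including ones with P, Cl and F. Begin at ±0.2 mDa and tune that to your standards.

Now inspect the hits your formulas cannot explain. If P, Cl or F losses keep appearing more often than decoy losses as you vary the tolerance, flag that precursor and reassign it with those elements allowed. Hits are only suggestive, and the approach lacks validation by spiking, so try higher resolution or look for ³⁷Cl at +1.9970 Da, about 32% per chlorine.

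Then describe each consistent precursor by the proportions of putative classes among its matches, giving CO₂ and H₂O little weight.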